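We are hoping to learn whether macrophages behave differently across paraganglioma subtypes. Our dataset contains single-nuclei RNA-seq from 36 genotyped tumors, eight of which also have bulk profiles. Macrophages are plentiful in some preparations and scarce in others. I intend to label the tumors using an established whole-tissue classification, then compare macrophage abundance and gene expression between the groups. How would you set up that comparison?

Your comparison depends on keeping macrophages out of the profiles that determine the labels. Pooled nuclei do not reliably reproduce bulk composition, so a macrophage-heavy preparation could drift toward immune-rich references. You would then find an association that your labeling had created.

1. Select neoplastic nuclei using markers and inferred copy number, leaving out all normal populations, including sustentacular cells. Add up their raw counts for each tumor.

2. Quantile-normalize to the reference's log scale. Remove each gene's platform offset, which is the average gap between your values and the reference expectations for those genotypes.

3. Using the reference's variable genes and centering, project into its fixed embedding and take labels from nearby samples. Resample tumors with few neoplastic nuclei and omit unstable calls.

4. Repeat with all nuclei and compare both versions with your eight bulk profiles. The neoplastic-only advantage has not held in every lab, and it may fail for subtypes defined mainly by immune or stromal genes.

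5. Fix the labels, then compare macrophages with tumors as replicates. Confirm abundance differences by staining sections, since recovery affects those counts too.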